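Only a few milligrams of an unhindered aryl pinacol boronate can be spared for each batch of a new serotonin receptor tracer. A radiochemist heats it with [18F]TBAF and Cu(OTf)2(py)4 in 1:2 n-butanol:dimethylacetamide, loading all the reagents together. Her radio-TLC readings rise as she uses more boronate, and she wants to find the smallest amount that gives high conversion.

Product forms when copper brings fluoride and the aryl group together, so each reading reflects mixing order as well as loading. Letting copper meet fluoride first, perhaps forming a complex, can roughly double low-loading conversion. Her readings may therefore overstate the boronate required.

She should stir the dried [18F]TBAF, redissolved in n-butanol, with 7 µmol copper complex in dimethylacetamide for 5 minutes at room temperature, then add 7 µmol boronate and heat at 110 °C for 10–15 minutes. Evidence is sparse, so she should replicate both orders before lowering boronate and copper together.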